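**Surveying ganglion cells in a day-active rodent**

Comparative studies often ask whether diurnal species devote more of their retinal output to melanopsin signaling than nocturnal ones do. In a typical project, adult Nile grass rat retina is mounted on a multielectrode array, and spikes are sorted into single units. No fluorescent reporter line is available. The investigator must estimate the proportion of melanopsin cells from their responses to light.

Two tests are needed, and a pass on either is sufficient. Synaptic blockade alone favors strongly photosensitive cells, probably M1, and may recover only a third of candidates. In other types, melanopsin appears mainly to adjust firing that synapses already supply.

Begin in drug-free medium. Using the species' own pigment sensitivities, construct two spectra that excite each cone opsin equally but differ for melanopsin. Both must transiently saturate rods, or rod differences will confound the result. Interleave ten 10 s presentations of each, with 80 s of darkness between them. Score a unit positive when the melanopsin-rich spectrum increases late or post-stimulus firing (p < 0.0025) without a corresponding increase at onset, where rods and cones dominate.

Next, apply 80 µM DNQX and 130 µM DL-AP4, and test bright 10 s, 460 nm steps against baseline. Expect little overlap, probably because the bright spectra overdrive the most sensitive cells.

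All assignments remain putative. The approach derives from mice and has had mixed results across laboratories, so check yields against melanopsin immunolabeling in each new species.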